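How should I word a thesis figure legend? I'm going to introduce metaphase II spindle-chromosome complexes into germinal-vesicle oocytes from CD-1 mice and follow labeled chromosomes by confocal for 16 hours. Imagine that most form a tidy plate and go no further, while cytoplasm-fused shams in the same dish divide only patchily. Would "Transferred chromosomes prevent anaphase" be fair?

Best answer: No. In this system, most recipients arrest during confocal time-lapse, but that arrest doesn't occur without imaging. Patchy shams would be a warning, and sharing a dish doesn't guarantee equal sensitivity to filming. Mature some reporter-injected oocytes from both groups in the incubator, tally their polar bodies at the same 16-hour endpoint, and confirm segregation by spreading the chromosomes. Only a gap between those unfilmed groups belongs to the transfer itself. For the movie figure, write "Recipients fail to enter anaphase under live imaging."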